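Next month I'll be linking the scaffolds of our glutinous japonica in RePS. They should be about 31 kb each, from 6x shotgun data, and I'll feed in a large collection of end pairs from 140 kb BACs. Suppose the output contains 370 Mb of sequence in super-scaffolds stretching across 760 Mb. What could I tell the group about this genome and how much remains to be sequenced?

A quick report that half the genome is still missing would mistake inferred gaps for real DNA. Rice is only around 400 Mb, and my inserts would be four to five times my scaffold length. With RePS, that combination can stretch a rice assembly to almost double, even with plenty of ends. Skipped neighbors probably get strung into interleaved chains that each leave room for the other's sequence.

I'd confirm the excess against an independent size estimate, then go back to the plasmid scaffolds. An existing 6x indica draft could give me intermediate links, even in pieces. I'd align to it and connect scaffolds placed consecutively by unique anchors, with at least two pieces of evidence each time. I'd take only order, orientation and rough gap lengths, never sequence, and omit those gaps when estimating our genome's size.

BAC pairs and map anchoring would follow, then another look at span and marker order. Keeping a direct build requires normal span, most sequence placed and consistent local order. At 760 Mb, I'll report it as inflated and rebuild.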